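A protein engineer naturally assumes that a reaction will stop if its key enzyme is left out. Yet tobacco lysate inserts azido-phenylalanine into protein without the engineered loading enzyme, probably using its own enzymes instead. Even a dead preparation can seem active. Any complex mixture may duplicate an additive's function, raising the control and shrinking the gain from adding it.

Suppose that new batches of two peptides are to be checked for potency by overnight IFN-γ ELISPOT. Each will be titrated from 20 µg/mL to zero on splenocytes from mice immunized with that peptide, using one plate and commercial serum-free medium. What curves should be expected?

Both should descend to almost nothing, provided that peptide is the only stimulus. But the medium is a complex mixture, as the lysate is, and can itself stimulate one immunization group's cells, probably by cross-reactivity. One curve might therefore be normal and the other shallow, with a high floor. A sound batch could be judged weak, or the mice thought to carry already activated cells.

Unlike the lysate, this mixture is dispensable. Base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and antibiotics supports recall for 24 hours without serum. Test each mouse's cells in both media with no, irrelevant and matching peptide. If the floor drops in RPMI and the specific response survives, titrate both batches there.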